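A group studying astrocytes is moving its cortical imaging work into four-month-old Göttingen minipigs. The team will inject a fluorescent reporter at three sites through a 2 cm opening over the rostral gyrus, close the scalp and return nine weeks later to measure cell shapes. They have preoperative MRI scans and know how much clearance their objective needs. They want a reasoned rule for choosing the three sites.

Place the sites in a front-to-back line in the medial half of the opening, clear of the sagittal sinus and its veins. This follows from the fact that the label belongs to the brain, whereas the window belongs to a growing skull.

Let d be a site's initial distance from the lateral rim, s the distance that rim advances over the cortex, and c the clearance the objective needs. The site can be imaged later only if d − s > c. A central site in a 20 mm hole tolerates an advance of less than 10 mm − c, and a lateral site tolerates less still. Because medial cortex tends to stay exposed, moving medially adds tolerance, provided the objective still clears the medial rim. When s exceeds d, the site lies under bone, so follow its mapped vessels and extend the hole laterally before declaring it unlabeled.

No value of s is established, and the direction is known only qualitatively from young Yucatans. Treat it as provisional in Göttingens, and check it by photographing vessels and measuring d at both surgeries in the first animals.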